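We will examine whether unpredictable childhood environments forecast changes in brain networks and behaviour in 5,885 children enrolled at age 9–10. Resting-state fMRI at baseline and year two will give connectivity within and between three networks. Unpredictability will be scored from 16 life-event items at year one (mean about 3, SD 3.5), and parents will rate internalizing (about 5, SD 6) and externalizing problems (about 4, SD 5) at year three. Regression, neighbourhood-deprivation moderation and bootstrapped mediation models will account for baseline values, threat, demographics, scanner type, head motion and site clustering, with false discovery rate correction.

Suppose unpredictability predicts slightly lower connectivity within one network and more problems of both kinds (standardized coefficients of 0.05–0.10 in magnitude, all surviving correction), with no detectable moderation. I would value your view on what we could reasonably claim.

Let's follow the signal from the child's life to the coefficient. Experience becomes 16 recalled items, leaving behind timing and everyday irregularity, while picking up some general adversity. Adjusting for threat, demographics and baseline values removes much of that overlap. Still, modest leftover family or genetic influences could contribute to coefficients this small, which limits causal claims but leaves forecasting intact.

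Next, behaviour passes through a parent's judgement into scores bunched near zero. Could that skew manufacture the result? With 5,885 children and bounded scales, skew alone is unlikely to, and floor effects and random error would generally weaken the associations.

On the imaging side, neural activity becomes a blood-oxygen signal and then a network average, losing local detail and collecting motion along the way. Motion can lower within-network connectivity, but we have adjusted for it, along with scanner, site and baseline connectivity. The remainder would have to track unpredictability independently of all those. We can check a low-motion subset, but nothing here suggests that it dominates.

So we can claim that greater unpredictability forecasts slightly lower year-two connectivity in that network and slightly more parent-rated internalizing and externalizing problems at year three, beyond baseline levels and measured covariates. That is roughly 0.25–0.6 symptom points per standard deviation of unpredictability, informative for populations but of little use for individual prediction. We found no evidence of moderation by deprivation, though small interactions remain possible. Any mediation claim must rest on the bootstrapped indirect effects, since these associations alone don't establish it.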